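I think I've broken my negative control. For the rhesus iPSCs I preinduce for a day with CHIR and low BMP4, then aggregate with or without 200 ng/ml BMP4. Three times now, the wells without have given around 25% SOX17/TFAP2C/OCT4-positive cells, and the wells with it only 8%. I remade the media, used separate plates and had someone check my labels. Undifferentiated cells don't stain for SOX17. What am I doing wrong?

Probably nothing. Three repeats with those checks suggest the result is real, and your wells without BMP4 are simply the better induction. They aren't a true negative, because the cells have already seen CHIR and BMP4. That can be enough to start germ cell specification, with BMP made inside the aggregates sustaining it. Another 200 ng/ml then probably overshoots, pushing cells towards amnion-like or extraembryonic mesoderm fates.

Next time, split one preinduced suspension across 0, 10, 25, 50 and 200 ng/ml BMP4, keeping everything else constant. Add a zero-BMP4 arm with 250 to 500 nM LDN193189 from aggregation, and another that never receives BMP4, even during preinduction. If LDN removes the positives, they depend on continuing BMP signalling, whether endogenous or carried over. If only omitting the preinduction BMP4 removes them, that first day was sufficient. Wash the cells twice before aggregating to limit carryover. For your routine negative, use preinduction without BMP4 followed by aggregation with LDN.

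Two other explanations are worth checking in the same run. High BMP4 might expand the other cells and dilute a similar number of germ cells, so count positives per aggregate as well as percentages. Staining for GATA3 and HAND1 will show whether those other cells have the fates I suspect. Less likely, your positives could be misidentified, since early endoderm expresses SOX17 and can retain OCT4. Having all three markers in the same nucleus argues strongly against that, but confirm it in single confocal planes, check that the cells are FOXA2 negative, and run qPCR for NANOS3 and PRDM1. Don't worry if DDX4 and DAZL are absent this early.

If identity and numbers hold up, adopt whichever dose gives the most germ cells, even if it is zero, since 25% is a respectable yield. Should the inhibited control stay positive too, check that pSMAD1/5 has actually fallen, then test for bleed-through with single-stained aggregates. Titrate again for each new line or BMP4 lot.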